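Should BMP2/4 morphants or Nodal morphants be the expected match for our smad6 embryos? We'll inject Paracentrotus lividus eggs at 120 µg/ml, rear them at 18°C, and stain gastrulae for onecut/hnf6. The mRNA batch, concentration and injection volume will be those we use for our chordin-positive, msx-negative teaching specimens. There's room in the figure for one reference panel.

Broad early onecut/hnf6 expression often worries people, but you avoid it by scoring gastrulae. The real question is whether an inhibitor can stand in for a knockdown, since one that reaches a neighbouring process gives a compound phenotype. In binding assays, for example, a competitor meant to displace a probe from its receptor may also reduce nonspecific sticking, which would inflate the receptor's apparent share.

For Smad6 to mislead like that, there must be enough to suppress Nodal targets. That happens above about 220 µg/ml in your species, when ventral chordin disappears and ciliary band identity takes over the whole ectoderm. You are comfortably within the selective range, below about 180, and your preparation leaves chordin on at that dose.

So use the BMP2/4 morphants, and inject as planned. Photograph both groups at the same stage and orientation, and expect onecut/hnf6 to extend across the dorsal side while leaving the ventral territory clear.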